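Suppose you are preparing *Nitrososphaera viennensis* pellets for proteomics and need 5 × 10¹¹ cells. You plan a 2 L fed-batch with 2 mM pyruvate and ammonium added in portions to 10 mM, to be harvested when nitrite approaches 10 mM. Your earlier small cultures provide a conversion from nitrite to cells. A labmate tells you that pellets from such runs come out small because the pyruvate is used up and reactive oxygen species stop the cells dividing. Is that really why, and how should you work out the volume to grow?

That explanation is possible, but it has not been shown. Pyruvate does scavenge reactive oxygen species, and growth resumes when pyruvate is raised and slow feeding with fresh medium begins. However, fresh medium could also supply scarce metals or dilute an inhibitor. You can derive the harvest without knowing the cause.

Each ammonia molecule oxidized gives about one nitrite, so the nitrite produced, N, records cumulative oxidation. While each increment of oxidation yields the same number of new cells, the density X is:

X ≈ Y × N, where Y ≈ 3.4 × 10⁷ cells/mL per mM.

Nothing in the assay tests whether Y stays constant. With your recipe, cell numbers stop rising at about 6 mM nitrite while oxidation continues. Beyond that point:

X ≈ Y × 6 mM ≈ 2 × 10⁸ cells/mL.

The ratio of real to predicted cells is therefore about 6/N. At 10 mM it is 0.6, so your 2 L would hold about 4 × 10¹¹ cells where nitrite promises 6.8 × 10¹¹.

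The estimate needs a measurement of X itself, which leads to these steps.

1. Sample for cells alongside nitrite, especially late in the run. Calibrate extracted DNA against 16S qPCR, and calculate cells/mL as fg of DNA per mL of culture divided by 3.4.
2. Supply 1 mol of pyruvate per 2 mol of ammonium across all feeds, or 5 mM here. This ratio is workable in routine batch and continuous culture.
3. If cells level off anyway, set up replicate tubes with ammonium: untreated, pyruvate restored to 1:2, and trace elements plus iron. Follow cells and nitrite for several days, and scale up whichever addition restores growth.
4. Calculate volume as cells needed divided by X.

Until you have a count, use the plateau density for X. Grow at least 2.5 L, plus an allowance for handling losses.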